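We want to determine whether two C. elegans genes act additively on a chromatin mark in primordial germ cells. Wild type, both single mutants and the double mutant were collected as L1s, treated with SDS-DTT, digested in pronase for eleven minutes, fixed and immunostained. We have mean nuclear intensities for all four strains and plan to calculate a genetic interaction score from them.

Antibody signal reflects access as well as abundance. Roughly, intensity = abundance × access, so an interaction score requires comparable access across strains.

Access depends on digestion, whose pace varies even without known cuticle defects: 7 minutes suffices for some strains, others require 15–30, and occasionally 30 fails. Equal times can therefore create a false interaction.

It follows that we should match the extent of digestion. Sample each tube every few minutes, quenching when fragments and single cells first increase. This endpoint is not systematically validated, so confirm somatic staining before calculating the score.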